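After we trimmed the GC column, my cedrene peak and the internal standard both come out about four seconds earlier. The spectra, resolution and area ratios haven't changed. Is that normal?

Yes, that's normal. A shorter column means slightly shorter retention times, and with both peaks moving together and the spectra, resolution and area ratios unchanged, there's nothing to fix.

Update the expected retention times and check that any integration windows, SIM windows and the solvent delay still catch your peaks. Enter the new column length in the instrument settings so that it calculates flow correctly, doing this first because it may nudge the times again. If your usual check standard passes, carry on with your existing calibration.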